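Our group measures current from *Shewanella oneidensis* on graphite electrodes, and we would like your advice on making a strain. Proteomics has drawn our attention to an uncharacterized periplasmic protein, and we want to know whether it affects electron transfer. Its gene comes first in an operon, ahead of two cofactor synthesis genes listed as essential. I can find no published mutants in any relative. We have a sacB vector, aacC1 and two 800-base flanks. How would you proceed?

Build two alleles from those flanks at once: an unmarked in-frame deletion and a replacement with aacC1 running in the operon's direction.

The deletion alone is a gamble. Your coding region may contain a promoter for the cofactor genes or help stabilize their RNA, and keeping a few terminal codons guarantees neither function. If their products fall too low, you will recover only wild type. The model for the second design is lbcA-lolB-ipk in *Pseudomonas aeruginosa*, where a forward cassette is viable although in-frame and reversed alleles are not recoverable. That is thin evidence from a different locus, and support from the cassette's promoter is an untested explanation, which is why you should build both.

1. In each design, preserve the next gene's ribosome-binding site and start codon, along with any overlap.
2. Give aacC1 its own promoter and check that no terminator lies between it and the cofactor genes. Do not substitute an omega interposon.
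3. Integrate each plasmid separately and counterselect on sucrose, adding gentamicin only for the cassette version.
4. Verify by PCR that the backbone and every intact target copy have been lost. Resistance alone cannot distinguish a replacement from a single crossover.
5. Count independent segregants for the unmarked version. About half should be mutant if it carries no cost, while none among n puts the 95% upper limit near 3/n.
6. Measure both downstream transcripts against wild type, since either allele could alter them.
7. Prefer the unmarked strain if you recover it with normal expression. Otherwise use the replacement and leave its cassette in, because excision could remove the promoter keeping it alive.
8. If neither appears, express the cofactor genes from another site and retry before declaring the target essential.

Finally, supply the target gene alone in trans and repeat the electrode runs. Cofactor supply can also affect current, so only a change that this reverses belongs to your protein.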